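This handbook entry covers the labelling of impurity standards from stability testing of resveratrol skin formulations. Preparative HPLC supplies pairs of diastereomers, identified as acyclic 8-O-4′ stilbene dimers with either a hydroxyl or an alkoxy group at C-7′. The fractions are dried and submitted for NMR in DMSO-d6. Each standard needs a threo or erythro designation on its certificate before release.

Most people first measure the H-7′/H-8′ coupling, expecting 7–9 Hz for threo and 3–4 Hz for erythro. That rule comes mainly from neolignans in chloroform. In DMSO-d6, both of these alcohols give slightly over 6 Hz, so erythro easily passes for threo. The ethers are equally indistinguishable, and ROE correlations do not help. Bond rotation probably averages the couplings, although this is unproven.

1. Pair isomers with the same C-7′ substituent, because changing that group moves the shifts more than changing the configuration does.

2. Record both carbon spectra under identical conditions, because you must resolve a few tenths of a ppm.

3. Identify C-7′ and C-8′ by HSQC and HMBC, because their order reverses. Expect them near 76 and 84 ppm, respectively, in alcohols, but near 84 and 82 ppm in isobutyl ethers.

4. Provisionally label as threo the isomer with both carbons further downfield, usually by 0.5–1 ppm. This is the deciding comparison, since the offset persists where the couplings coincide.

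5. Rerun at least one pair, preferably alcohols, in acetone-d6, because so small an offset needs support. Expect about 7 Hz for threo and just under 6 Hz for erythro. Read the H-8′ doublet, since the hydroxyl can split H-7′ by a further 4.5–5 Hz.

6. Confirm that the larger acetone coupling belongs to the isomer with the downfield carbons. If it does not, or only one isomer is available, mark the certificate as tentative.

7. Consult published shifts only in the matching solvent, because erythro in acetone can lie downfield of threo in DMSO.

8. Certify relative configuration only. The approach rests on NMR precedent rather than crystallography, and the acetone check has little support for alcohols and is untested for ethers. Check a known pair before extending it to cyclized dimers or other neolignans.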